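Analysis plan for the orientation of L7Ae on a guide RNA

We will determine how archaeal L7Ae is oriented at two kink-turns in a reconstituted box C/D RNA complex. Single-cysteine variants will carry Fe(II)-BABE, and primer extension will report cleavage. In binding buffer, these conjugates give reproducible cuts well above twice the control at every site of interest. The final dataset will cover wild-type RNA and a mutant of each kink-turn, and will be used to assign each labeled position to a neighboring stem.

The standard approach uses purified components alone, and its weakness is that faint cuts can be hard to separate from background. Where that limits a map, it is worth comparing reactions containing dilute nuclear extract, ATP and creatine phosphate. PTB cuts FAS pre-mRNA specifically in that mixture, with some slight evidence of improved contrast, though no gain is established for other complexes.

Here, every site we need already gives a strong, repeatable signal. Lower background would not alter an assignment, so the work will proceed as follows.

1. We will confirm that each batch of conjugate retains binding activity, and will mock-conjugate cysteine-free L7Ae as the reference.
2. Complexes will be assembled under our existing folding and binding conditions. RNA and protein concentrations will be identical for wild-type and mutant transcripts, and each transcript will have its own reference lane.
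3. Chilled samples will receive fresh ascorbic acid to 5 mM and H₂O₂ to 0.025%, followed by 10 minutes on ice.
4. One volume of 0.3 M sodium acetate, 2% SDS and 30% glycerol will end the reaction, and the recovered RNA will undergo primer extension.
5. Lanes will be normalized to invariant bands. Each band's score will be its normalized intensity divided by that of the corresponding reference band.
6. Scores of at least 2 will be classed as strong. Any additional cuts scoring 1.2–2 will be classed as weak and reported only if they replicate.
7. A cut will be attributed to protein bound at a given kink-turn when mutating that motif reduces it. Uncut positions will not be taken as proof that the protein cannot bind, and strong cuts will not be taken as proof of functional importance.

We will assign the orientation from the purified complex and will not add an extract arm.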